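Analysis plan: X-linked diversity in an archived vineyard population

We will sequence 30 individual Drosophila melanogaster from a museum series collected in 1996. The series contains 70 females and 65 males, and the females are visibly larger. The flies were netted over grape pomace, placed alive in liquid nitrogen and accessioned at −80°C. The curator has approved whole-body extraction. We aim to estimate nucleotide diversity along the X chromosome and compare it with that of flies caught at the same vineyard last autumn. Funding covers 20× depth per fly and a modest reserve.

Body size can be a liability when tiny insects have been pinned and left to dry in air. In old material of that kind, weak libraries tend to come from the larger females, perhaps because they stay moist and decay longer, while males of only 1 mg can yield good genomes. Our flies were frozen alive and kept frozen, so they had no drying period in which to decay. We therefore have no reason to favor males or to set aside extra reads for females, and will use a standard design.

1. We will choose 30 females at random. They provide more tissue and 60 X chromosomes, with X depth equal to autosomal depth. The same number of males would provide only 30.
2. We will homogenize each fly, purify its DNA and measure yield and fragment size, including a blank in every batch.
3. We will prepare ordinary fragmented libraries for paired 150 bp reads, mixing archived and recent flies across batches.
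4. A shallow run will establish insert length, mapped fraction and duplication, after which we will rebalance the pool and sequence to 20×. The reserve will go to whichever libraries fall short.
5. We will confirm that the ratio of X to autosomal depth is near 1. Genomes below 10× depth or 80% breadth will receive more reads or be replaced from the remaining females.
6. We will call diploid genotypes with identical filters for both dates and calculate diversity in windows, using sites callable in both samples.

Reports of a size effect are mixed even for pinned flies, so sample quality will be judged from our own measurements. The analyst will review fragment sizes in the first extraction batch before the others are processed. Unexpected degradation would prompt a review of freezer records and extraction technique. Otherwise, the work will continue with females and equal depth targets.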